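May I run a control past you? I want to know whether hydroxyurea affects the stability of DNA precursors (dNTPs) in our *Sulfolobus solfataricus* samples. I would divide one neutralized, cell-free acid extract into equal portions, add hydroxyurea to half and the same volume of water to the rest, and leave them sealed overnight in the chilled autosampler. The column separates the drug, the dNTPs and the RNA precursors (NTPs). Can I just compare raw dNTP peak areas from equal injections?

You can. Raw amounts cause trouble when the drug is given to living cultures. In growing *S. solfataricus*, hydroxyurea reduces viability and the raw amounts of both nucleotide classes, even as dATP, dGTP and dTTP climb about two- to threefold against total NTPs. Results from drug-treated cells differ among laboratories, so people doing that experiment should check their own NTPs per intact cell before choosing a denominator.

Your drug goes in after the cells are gone. Every vial starts with the same amount of the same extract, and nothing in it can die, grow or move through the cell cycle. Whatever drives the changes in living cultures has no chance to act. Dividing by NTPs could even conceal what you are looking for, since equal proportional losses from both classes would cancel.

Alternate drug and water vials in the run, as you normally would. For each dNTP, divide the mean peak area with hydroxyurea by the mean with water, multiply by 100, and report that as percent recovery with its spread across vials.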